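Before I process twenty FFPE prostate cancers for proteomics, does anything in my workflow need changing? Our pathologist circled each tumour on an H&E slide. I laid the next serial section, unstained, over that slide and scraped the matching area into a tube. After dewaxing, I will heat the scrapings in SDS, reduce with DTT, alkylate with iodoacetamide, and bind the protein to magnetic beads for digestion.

Nothing needs changing. When the extracted tissue itself carries H&E, reduction and alkylation in the lysate can sharply lower peptide recovery, with eosin the likely culprit, and the bead washes should then come first. In your case, the H&E slide served only as a map. What went into the tube was an unstained section, so the lysate will contain no eosin. Go ahead with DTT and iodoacetamide in the SDS extract, then bind, wash and digest as you normally would.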